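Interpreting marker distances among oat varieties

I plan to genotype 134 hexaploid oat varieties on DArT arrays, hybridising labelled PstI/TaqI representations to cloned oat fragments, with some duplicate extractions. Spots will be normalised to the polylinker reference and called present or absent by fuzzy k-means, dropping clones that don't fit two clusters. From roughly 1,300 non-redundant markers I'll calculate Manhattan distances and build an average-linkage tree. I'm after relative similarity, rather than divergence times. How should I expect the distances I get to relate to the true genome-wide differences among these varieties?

PstI is sensitive to methylation, so your markers will come mainly from hypomethylated, low-copy, gene-rich DNA, and an occasional absent call will reflect methylation instead of a sequence change. To rearrange the relationships, those regions would need a substantially different ancestry from the rest of the genome, or methylation would have to vary erratically at many markers. Neither is likely. Oat is self-pollinating, and varieties inherit long chromosome blocks in which genes and neighbouring repeats travel together. Duplicate extractions and the two-cluster filter will also help remove unstable markers.

You should therefore expect the distances to track relative genome-wide differences well. With 1,300 markers, sampling error on the proportion of mismatches is roughly one to two percentage points, somewhat more given linkage. Close relatives and major breeding groups should be recovered, while nearly tied branches may swap, which bootstrapping will show. Because you score only polymorphic fragments, the mismatch proportion will be far larger than per-base divergence, but it is a sound measure of the relative similarity you want.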